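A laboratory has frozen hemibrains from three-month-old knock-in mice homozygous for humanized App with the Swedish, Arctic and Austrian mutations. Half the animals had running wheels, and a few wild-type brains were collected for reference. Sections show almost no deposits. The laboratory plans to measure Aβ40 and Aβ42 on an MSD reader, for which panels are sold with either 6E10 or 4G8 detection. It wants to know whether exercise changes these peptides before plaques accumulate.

Start with how a well produces light. In the roughly linear range,

signal = B + k × f × C / D,

where B is background, k is the response per unit of calibrator, C is the extract concentration, D is the dilution factor, and f is the response of the sample's peptide relative to the calibrator.

If quantification requires a signal at least Q above background, the greatest usable dilution is

Dmax = k × f × C / Q.

Arctic lies inside the 4G8 epitope and outside that of 6E10, so it may lower f for 4G8. But the map does not say by how much, and says nothing about k or Q. Accessibility and N-terminal truncation also affect f. Choosing 6E10 from the map therefore ranks the kits on part of one term.

For young homozygous Arctic brain, 4G8 is actually the better first purchase. The evidence is thin and the margin unknown, so measure Dmax if possible:

1. Homogenize in Tris-buffered saline, spin at 100,000 g for an hour, and save the supernatant.
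2. Extract the pellet in 5 M guanidine for three hours.
3. Pool each fraction and titrate identical aliquots on both kits, starting with undiluted soluble extract and guanidine extract at 1:20.
4. Match guanidine in the standards, which means 250 mM at 1:20.
5. Judging Aβ40 and Aβ42 separately, choose the kit with the greatest usable dilution and acceptable linearity and spike recovery.

The dilution-corrected reading is f × C, so even the winner may under-read. Between running and sedentary homozygotes, f should cancel in the fold change. It also cancels in Aβ42/Aβ40 if both peptides share it, so report that ratio alongside concentrations. It need not cancel in heterozygotes or across genotypes. The wild-type comparison therefore needs 4G8, which recognizes mouse Aβ, and separate synthetic mouse and Arctic standards.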